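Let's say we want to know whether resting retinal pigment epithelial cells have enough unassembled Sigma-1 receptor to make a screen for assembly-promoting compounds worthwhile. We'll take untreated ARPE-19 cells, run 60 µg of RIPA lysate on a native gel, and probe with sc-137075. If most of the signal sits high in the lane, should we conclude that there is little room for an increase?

You could abandon a good screen that way. The highest of the three regions here is background. Cells lacking the receptor show it too, despite this antibody's single SDS-PAGE band, so counting it exaggerates your baseline.

Put knockout lysate on that same native gel and measure only what goes away. If you have none, use the antagonist BD-1047 to tentatively locate the lower, protomer region, which it depletes, and the middle, oligomer region, which it strengthens. Then judge your room for an increase from lower/(middle + lower), the protomer fraction of your extract.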